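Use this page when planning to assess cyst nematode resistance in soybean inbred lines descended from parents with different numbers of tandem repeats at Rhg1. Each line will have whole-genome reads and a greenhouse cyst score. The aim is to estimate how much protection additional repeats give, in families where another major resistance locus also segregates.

1. Estimate repeats in every scored line by dividing mean depth across the Rhg1 unit by mean depth in single-copy flanks. Nearby SNPs show only which parent supplied the region. At the malaria parasite's plasmepsin II/III array, offspring can inherit those markers without the parental count, and scans can overlook a real effect. We do not assume soybean does likewise, but counting from existing reads is inexpensive.

2. Graph repeats by flanking haplotype. This shows whether lines that share markers also share dosage.

3. List repeat counts against genotype at the other major locus. Rare combinations will give imprecise estimates.

4. Fit cyst score against repeats separately within each of those genotypes, recording slopes and confidence intervals. Pooling can obscure an effect that depends on background.

5. Choose the predictor for further work on these lines from the graph. If counts are uniform within haplotypes and differ between them, use the marker, since it carries the same information. Otherwise, use the measured repeats.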